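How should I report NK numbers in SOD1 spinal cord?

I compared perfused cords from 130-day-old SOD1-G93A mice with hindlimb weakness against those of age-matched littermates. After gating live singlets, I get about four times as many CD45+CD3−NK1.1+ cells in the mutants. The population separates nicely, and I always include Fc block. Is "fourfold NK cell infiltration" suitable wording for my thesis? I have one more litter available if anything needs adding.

Reading that gate as NK cells is standard, but it also admits any microglia or macrophages that carry NK1.1. At the symptomatic stage, both microglia and CD45-high F4/80+ cells can do so. Microglia also turn up Klrb1c, the NK1.1 gene, so the staining can be perfectly specific. Myeloid cells could explain some or all of your rise, which makes even "innate lymphoid cells" an overclaim. Other groups do report NK infiltration, so let your last litter decide.

Extend the panel with CX3CR1, F4/80, CD11b, NKp46 and CD49b. Before looking at NK1.1, split the cells into CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidates. Your NK cells are the F4/80−CD3−NK1.1+NKp46+CD49b+ candidates, whether or not they express CD11b.

Next, give each compartment its own NK1.1 background threshold and calculate:

Positive count = compartment count × positive fraction.

Share of increase = that compartment's mutant-minus-control positive count ÷ the summed difference across compartments.

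Until then, write: "CD45+CD3−NK1.1+ cells were about fourfold more numerous, although this population may include microglia, macrophages and other innate lymphoid cells as well as NK cells."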